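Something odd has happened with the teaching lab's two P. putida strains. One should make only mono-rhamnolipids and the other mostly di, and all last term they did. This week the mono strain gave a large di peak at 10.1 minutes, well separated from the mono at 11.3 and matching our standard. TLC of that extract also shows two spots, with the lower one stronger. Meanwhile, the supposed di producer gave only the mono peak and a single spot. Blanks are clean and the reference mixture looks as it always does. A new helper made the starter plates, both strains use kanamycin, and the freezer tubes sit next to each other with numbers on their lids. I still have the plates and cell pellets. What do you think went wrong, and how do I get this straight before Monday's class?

The two strains have most likely been swapped, probably when the starter plates were made. Each gives the other's pattern, TLC agrees with the LC, and your controls are normal. Contamination or a mutation wouldn't explain such a neat exchange, and kanamycin would let either strain grow.

The mix-up could also have happened later, with flasks or extracts, or less probably in the freezer stocks. Colony PCR for rhlC, which adds the second rhamnose, will locate it in an afternoon. Test both stocks, plates and pellets, with a no-template control and rhlA or 16S as a positive control. Only the di producer should carry rhlC.

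If the stocks are right and the plates reversed, it happened at streaking. Correct plates with reversed pellets point to inoculation or flask labels, and if all are right, the extracts were switched. Reversed stocks need checking against your records and a master stock.

Meanwhile, restreak both stocks on kanamycin today, one tube at a time, and grow Monday's cultures from verified colonies. Without primers, grow small cultures under your usual conditions for two to three days and compare them by TLC. If time runs out, this week's extracts will serve for the class, relabelled by product.

Afterwards, put full strain names on the tube sides, use different coloured caps and store them in separate boxes.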